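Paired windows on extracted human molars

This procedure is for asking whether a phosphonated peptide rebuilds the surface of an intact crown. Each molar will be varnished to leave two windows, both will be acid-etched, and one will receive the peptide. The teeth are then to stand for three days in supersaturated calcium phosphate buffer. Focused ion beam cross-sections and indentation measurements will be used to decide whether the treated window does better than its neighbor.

Incubate the crowns for six days in commercial artificial saliva instead of the buffer. On etched bovine enamel, two related peptide coatings produce ordered repair in saliva but disordered mineral after three days in buffer. Saliva also supports ordered regrowth on coated human teeth. The buffer failure is not established for human crowns, but allow for it, since pairing cannot help if both windows grow disordered deposits.

1. Treat one window with 25 µM preassembled peptide for 12 hours, leaving its neighbor bare to show unaided deposition.
2. Add teeth carrying unmodified peptide and, if possible, a proven coating, which will reveal a faulty setup. Save sound and etched-only areas as baselines.
3. Hold at 37 °C and replace the saliva daily. Wait the full period, because order is only beginning at day three.
4. Section and indent both windows, since mineral coverage alone does not demonstrate repair.
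5. To check the buffer, give extra teeth six days in it and compare.

Accept the peptide if its windows in saliva gain an ordered, hard layer that their neighbors lack.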